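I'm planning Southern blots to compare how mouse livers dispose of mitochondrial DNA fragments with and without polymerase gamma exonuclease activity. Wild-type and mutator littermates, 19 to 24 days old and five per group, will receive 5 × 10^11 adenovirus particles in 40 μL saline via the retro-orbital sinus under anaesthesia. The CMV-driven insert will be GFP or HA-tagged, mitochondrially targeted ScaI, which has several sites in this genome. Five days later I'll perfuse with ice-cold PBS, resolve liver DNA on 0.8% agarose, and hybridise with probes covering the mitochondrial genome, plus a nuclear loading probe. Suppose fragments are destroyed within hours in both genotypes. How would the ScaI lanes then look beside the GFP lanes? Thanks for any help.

A day-five blot records what has survived several days of cutting. If fragments last only hours, only recently cut molecules remain visible, while earlier cutting registers as missing full-length mtDNA.

The comparison assumes that nuclear signal represents similar cells in both lanes. Adenoviral inflammation adds mtDNA-poor leukocytes, but the equal GFP dose should largely match this. Mimicking a halving of mtDNA would require roughly twice as many nuclei specifically in ScaI livers, which is unlikely.

Background does not cancel between genotypes, because mutator mice continually generate a linear mtDNA species of about 11 kb. It may appear in their GFP lanes and can itself be cut by ScaI. Comparing each genotype with its own GFP control prevents it from being mistaken for a persistent restriction product.

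In both genotypes, the ScaI lanes should therefore show weaker intact mtDNA relative to the nuclear probe, with little or no signal at the predicted fragment sizes and at most a faint smear. The remaining intact signal will reflect untransduced cells, uncut genomes and any repopulation. Mutator lanes would show no accumulation of ScaI fragments. Depletion, together with HA detection, would distinguish rapid disposal from failure to cut.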